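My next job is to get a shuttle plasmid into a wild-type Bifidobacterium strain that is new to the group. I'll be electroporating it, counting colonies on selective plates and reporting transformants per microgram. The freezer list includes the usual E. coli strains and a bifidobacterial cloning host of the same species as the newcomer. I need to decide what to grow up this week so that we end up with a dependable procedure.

My first question is which strain that cloning host was made from. If it is a restriction-deficient derivative of this exact recipient, I'll prepare the plasmid in it and move on.

If it only shares the species name, I can't treat it as better than nothing. B. longum DSM 20219 yields fewer colonies with plasmid from a restriction-deficient derivative of B. longum NCIMB 8809 than with unmethylated DNA. So my default will be unmethylated plasmid from JM110, and the cloning host has to earn its place.

That means three preparations of one plasmid, from JM110, ordinary E. coli and the cloning host. I'll check them on a gel, since damaged DNA would muddy the answer. Then I'll pulse equal amounts in triplicate into a single batch of recipient cells, alongside cells with no DNA.

If all three do badly, I'll try a small plasmid with the same replicon and marker before building a host from the recipient. If one clearly leads, it goes into the procedure. If they tie, I'll use ordinary E. coli, which is least work.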